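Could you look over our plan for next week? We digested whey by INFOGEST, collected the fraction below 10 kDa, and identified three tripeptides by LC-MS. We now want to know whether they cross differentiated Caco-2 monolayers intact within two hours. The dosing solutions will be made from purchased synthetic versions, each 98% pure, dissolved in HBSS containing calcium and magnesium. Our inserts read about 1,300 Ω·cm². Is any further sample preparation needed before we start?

You can proceed with an ordinary transport assay. Extra cleanup matters when the digest itself goes onto cells. A 10 kDa INFOGEST filtrate can make monolayers leaky at 1:10 despite healthy MTT results, whereas a 3 kDa filtrate is generally tolerated at 1:10, and at 1:5 only for certain foods. Labs do not all agree on this, so check resistance yourself if you ever dose the whey digest.

Here, the digest only told you which peptides to buy. Your solutions contain none of its enzymes or bile, so ultrafiltering them would serve no purpose.

1. Check the pH of each solution and warm it to 37°C.
2. Wash the monolayers, let them equilibrate, and record TEER.
3. Add the peptides apically, keeping some buffer-only inserts as controls.
4. Sample the basolateral side at intervals over two hours, and the apical side at the start and end.
5. Repeat TEER and assess viability as you routinely would.
6. Quantify intact peptide by LC-MS and calculate permeability and recovery, since brush-border peptidases may degrade some.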